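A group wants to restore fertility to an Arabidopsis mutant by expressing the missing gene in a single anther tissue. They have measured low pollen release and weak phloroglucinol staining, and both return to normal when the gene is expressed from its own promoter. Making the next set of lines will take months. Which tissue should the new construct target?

Start with what produces the pollen count. Approximately,

good grains shed = grains formed × fraction surviving × fraction of survivors released.

A low count can come from any term. Targeting the endothecium to restore opening assumes that the last term is responsible.

Staining cannot supply that term. Its intensity depends roughly on the amount of lignin multiplied by the share present as reactive coniferaldehyde residues. Colour can thus nearly vanish from a lignified wall that opens normally, while abortion lowers the count. Restoring the gene repairs everything it controls, so complementation does not separate these possibilities. How often the stain misleads is unknown, and each term needs its own observation, against wild type in at least three biological replicates.

1. Observe release, which matters most together with survival. In toluidine blue sections of stages 11 to 13, the septum should be open at 12 and the stomium at 13. Follow grain numbers throughout, since they can start normal and then fall.

2. Observe survival by Alexander staining of intact anthers. Purple grains contain cytoplasm, and green, collapsed ones have aborted. Shed samples omit whatever stayed inside.

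3. Check that survivors function, using DAPI to look for three nuclei and testing germination in vitro.

4. Examine lignin separately in cleared anthers, with 405 nm excitation, 420–530 nm collection and identical confocal settings. Retained endothecium autofluorescence suggests changed composition, pending chemical analysis. Diminished fluorescence supports reduced deposition.

5. Since seed also requires a working pistil, apply wild-type pollen to the mutant. Failure reveals a female defect that an anther construct would miss. Cross heterozygotes reciprocally with wild type, where fewer than 50% heterozygous progeny indicates a gametophytic effect.

Absent or delayed opening with pollen inside supports targeting the anther wall. Timely opening with collapsed grains points toward the pollen or the tissues nourishing it, and the crosses help choose between them.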